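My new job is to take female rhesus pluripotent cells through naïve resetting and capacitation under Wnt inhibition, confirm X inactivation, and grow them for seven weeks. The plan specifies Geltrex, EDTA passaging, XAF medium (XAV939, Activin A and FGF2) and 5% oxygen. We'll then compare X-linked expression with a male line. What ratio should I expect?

My first thought is about one to one, apart from genes that escape silencing. But I'd be verifying a state at one time and relying on it much later. Cells can lose such a state while growing perfectly well, and carrying over an ingredient from the induction step is no guarantee against that.

Here the carried-over ingredient is the Wnt inhibitor. In reset human cells it fails to protect the inactive X: XIST is gone by about 50 days in XAF, while it persists in E8. Nobody knows why, and the evidence is thin, so for rhesus I have only a suspicion. If it holds, some genes will run high in the female line, and I could mistake a culture artefact for a sex difference.

I'll bank cells after capacitation and propose E8 for the main expansion, provided these monkey cells stay undifferentiated in it. Keeping part of the same batch in XAF should show whether the medium matters. In human cells XACT can linger on a newly silenced X, so I won't borrow that as my test. At baseline, three weeks and harvest, I'll count nuclei that have lost both XIST and the H3K27me3 domain.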